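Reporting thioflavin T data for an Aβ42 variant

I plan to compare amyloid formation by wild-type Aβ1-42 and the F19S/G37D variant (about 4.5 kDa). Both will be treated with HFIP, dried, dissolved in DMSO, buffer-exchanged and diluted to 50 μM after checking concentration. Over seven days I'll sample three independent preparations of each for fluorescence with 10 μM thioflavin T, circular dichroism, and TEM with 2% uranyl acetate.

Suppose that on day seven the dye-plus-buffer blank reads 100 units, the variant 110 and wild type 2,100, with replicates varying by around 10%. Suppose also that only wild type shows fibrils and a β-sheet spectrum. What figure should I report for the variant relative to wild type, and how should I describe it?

Dividing 110 by 2,100 gives about 5%, but nearly all of the variant's reading comes from dye and buffer. Subtracting the blank leaves 10 units against 2,000, or 0.5%. Replicate variation of 10% is about 11 units on the variant's raw reading, so that excess is indistinguishable from zero. With three preparations and a well-measured blank, a rough upper confidence limit is 2% of wild type.

Could the variant form fibrils that bind thioflavin T poorly? A mutation can change dye binding, but hiding substantial amyloid would also require circular dichroism to miss its β-sheet and TEM to miss its fibrils. Those methods work on different principles and both detect wild-type amyloid, so I consider that unlikely. Checking concentration after buffer exchange also guards against simply starting with too little peptide.

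Could it instead form small oligomers without β-sheet structure? These might escape all three assays, and I can't estimate their abundance from these data. However, even a large population of them would not be amyloid fibrils, so my comparison would stand. They would matter only if I called the variant monomeric or nontoxic, which would need a sizing method or a toxicity assay.

I'll report no detectable thioflavin T signal above the blank, with a nominal value of 0.5% of wild type, and avoid claiming a 200-fold reduction because that ratio rests on noise. My wording will be: "After seven days at 50 μM, F19S/G37D showed no detectable amyloid formation. Its thioflavin T fluorescence was indistinguishable from the blank (110 versus 100 units, compared with 2,100 for wild type; about 0.5% of wild type after blank subtraction), and neither fibrils nor a β-sheet spectrum was observed."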